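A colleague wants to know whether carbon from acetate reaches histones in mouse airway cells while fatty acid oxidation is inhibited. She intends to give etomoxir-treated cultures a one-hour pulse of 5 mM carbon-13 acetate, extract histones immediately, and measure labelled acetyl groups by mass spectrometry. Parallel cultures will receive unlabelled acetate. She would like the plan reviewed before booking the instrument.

The combination of airway cells, etomoxir and 5 mM acetate would deserve a second look if she were trying to restore differentiation. That dose alone can lower ciliated and goblet cell transcripts, making an unsuccessful rescue poor evidence against acetyl-CoA shortage. Reports are not uniform between laboratories, so such work calls for checking acetate alone on the local differentiation assay before any metabolite measurements.

Her question, however, is where the carbon goes during one hour. Heavy acetyl groups on histone peptides answer it directly, and none of her conclusions depends on whether the cells would later mature. A differentiation assay would add days without changing the interpretation.

The usual tracing precautions are sufficient. She should keep pulse times equal, harvest cold with deacetylase inhibitors, and use independent cultures as replicates. The unlabelled samples will give the background isotope pattern, and enrichment should be corrected for natural abundance. Enrichment above that background will show that acetate carbon reaches histones under etomoxir.

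The plan is sound, and she should book the mass spectrometer.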